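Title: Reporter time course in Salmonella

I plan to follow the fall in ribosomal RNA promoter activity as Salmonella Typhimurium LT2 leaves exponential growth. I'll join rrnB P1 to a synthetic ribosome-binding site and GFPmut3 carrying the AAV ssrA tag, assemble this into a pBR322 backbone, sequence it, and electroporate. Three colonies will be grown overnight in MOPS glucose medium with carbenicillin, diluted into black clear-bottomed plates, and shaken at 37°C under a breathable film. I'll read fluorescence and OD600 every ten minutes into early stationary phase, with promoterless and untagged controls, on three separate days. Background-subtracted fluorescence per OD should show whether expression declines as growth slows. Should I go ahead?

A falling promoter activity is visible only if the reporter can disappear. Stable GFP would linger once dilution by growth stopped, but the AAV tag is recognised by proteases that Salmonella shares with E. coli. Its half-life, roughly an hour, will delay and smooth the decline without being likely to hide it over a run into stationary phase.

Plasmid copy number could work against the signal, because pBR322 tends to accumulate as growth slows. However, rrnB P1 is strongly repressed by rising ppGpp and changing nucleotide pools, and that repression should outweigh a modest gain in gene dosage. This would distort the size of the fall more than its direction. The weak RpoS expression of LT2 is also of little concern, since this control of P1 does not depend on RpoS.

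A false decline could arise from faster proteolysis, acidification or too little oxygen for chromophore maturation. The untagged control addresses the first, because its rate of fluorescence accumulation per OD should fall if synthesis really slows. MOPS buffering limits pH changes, and shaking under breathable film makes oxygen shortage severe enough to block maturation unlikely at ordinary minimal-medium densities. The medium also has low autofluorescence, and the promoterless strain accounts for cellular background and vector read-through.

Cells from the overnight cultures will start with little tagged GFP, so an initial rise is expected during outgrowth. Readings every ten minutes should separate this from the later fall. Fluorescence per OD reflects synthesis, degradation and dilution together, which would matter for exact transcription rates or shut-off times, but the question asks only whether expression declines.

None of these risks seems large enough to alter the design, so go ahead as planned. It is quite likely to show the direction of the change reliably, with the fluorescence lagging somewhat behind the promoter.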